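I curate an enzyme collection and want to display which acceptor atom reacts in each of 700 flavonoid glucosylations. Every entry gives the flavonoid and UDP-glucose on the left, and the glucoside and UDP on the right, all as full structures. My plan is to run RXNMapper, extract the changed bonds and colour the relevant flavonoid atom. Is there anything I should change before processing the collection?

Your plan is reasonable as it stands. The deciding question is whether every product atom has a source among the recorded reactants. When a record shows only a substrate and its larger metabolite, RXNMapper can map existing atoms into the added group and report bond changes that never occurred. That is the probable reason maximum common substructure alignment does better on those records.

Your entries include UDP-glucose and the released UDP. The sugar has a source, the heavy atoms balance, and that reason for changing tools does not apply.

Submit each complete equation, keeping the donor and by-product in place. Compare the mapped bonds across the arrow, find the new bond to the sugar's anomeric carbon, and colour the flavonoid atom at its other end. Include symmetry-equivalent positions if the display should show them.

Finish with ordinary quality control. Confirm that the structures parse and that the entries fit the mapper's input length, then compare a random selection and any low-confidence mappings with the documented enzyme specificities. If they agree, publish the annotations.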